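When you decellularize a rat bladder by perfusing it through the ureters, it is natural to let detergent fill the organ and leave through the urethra, expecting distension to improve penetration. In fact, filling leaves two to three times as much DNA per wet weight as letting fluid drain through a cut apex. On the same basis, expect about a third to a half less collagen and a half to three quarters less glycosaminoglycan. By eye, filled bladders look thinner than native tissue in sections and open bladders do not, although sections cannot distinguish stretching from lost material.

One guess is that filling pressure damages the collagen, while pooled detergent clears slowly and lets nuclear material settle back onto the matrix. Alternatively, the cut edge may let detergent enter the wall directly, in which case freely draining an uncut bladder might not work as well.

Cut off the apex before perfusing, which works under either explanation. It keeps collagen and glycosaminoglycan near native levels.

With the apex open, perfuse both ureters at a pump rate of 3 ml/min with 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours, then wash thoroughly. Use this schedule rather than 7 hours of Triton and 1 hour of SDS. It roughly halves the remaining DNA and clears DAPI-visible nuclear material without evident matrix loss. In a filled bladder, the same change leaves nuclear material behind and halves the glycosaminoglycan.

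The advantage of open drainage holds for frozen and thawed bladders from 7 to 10 week old Sprague Dawley rats on both schedules. Whether it extends to larger species, unfrozen tissue, or other flow rates or detergents isn't established. Keeping the bladder whole is still right when you need a closed organ, but it isn't established whether gentler filling avoids the losses. Soaking for two weeks in Triton and ammonium hydroxide, followed by nuclease, matches open drainage for DNA removal but loses about half the collagen and most glycosaminoglycan.

Before committing a batch, run a few filled and open bladders on one schedule. Compare DAPI staining, wall thickness, and DNA and collagen per dry weight, since water content can affect the gap. Even open bladders retain about 40 ng DNA/mg wet weight, probably exceeding the customary limit of 50 ng/mg dry weight. If that limit matters, try adding nuclease, although its benefit here isn't established. If the two arrangements match, keep whichever shape you need. If open drainage wins and you are making patches, cut off the apex.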